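Anything we call specific has been tested against only some of the alternatives. Take Legiolert, a water test that reports *Legionella pneumophila* when culture wells turn brown or cloudy. Real plumbing holds other bacteria that can do the same, and these can make one tap look like a stubborn source of infection.

Or take G42 mice, in which a fluorescent tag identifies rapidly firing neurons in the neocortex. Move your electrode to the olfactory cortex, and the glowing cells fire slowly. In both cases, the familiar signal has an unfamiliar source.

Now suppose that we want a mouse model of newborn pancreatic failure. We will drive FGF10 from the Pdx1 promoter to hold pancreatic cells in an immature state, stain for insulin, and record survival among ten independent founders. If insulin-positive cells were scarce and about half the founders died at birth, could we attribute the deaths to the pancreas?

Notice that we would be locating a cause by a tool's reputation, which hands the intended target the blame for everything else the tool touches. The promoter is our brown well or glowing neuron, and the unfamiliar source is lung. We could mistake respiratory deaths for metabolic ones.

You need a particular fact here. Embryonic lung briefly makes a little PDX1, and FGF10 apparently preserves those cells, so that about half of founders have badly malformed lungs. Expect expression there. Collect before birth, section every lobe, since only one may be abnormal, and look for transgene RNA by in situ hybridization, with nontransgenic littermates alongside.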